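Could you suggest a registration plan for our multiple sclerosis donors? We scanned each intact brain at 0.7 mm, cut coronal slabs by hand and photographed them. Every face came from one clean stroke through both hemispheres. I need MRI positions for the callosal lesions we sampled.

Your lesions lie where two movable hemispheres meet. These apparently slip front to back as the fissure opens or closes, so one stroke can expose two MRI depths, defeating a single smooth fit.

Register each photograph twice, once per 3D hemisphere mask. End both fits by optimizing in-plane and depth displacements together at about 32 control points, permitting roughly 7 mm through-plane. Combine them as T = wT_left + (1 − w)T_right, tapering w from one to zero across the midline. Blending has only been judged visually, so verify it against independent landmarks.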